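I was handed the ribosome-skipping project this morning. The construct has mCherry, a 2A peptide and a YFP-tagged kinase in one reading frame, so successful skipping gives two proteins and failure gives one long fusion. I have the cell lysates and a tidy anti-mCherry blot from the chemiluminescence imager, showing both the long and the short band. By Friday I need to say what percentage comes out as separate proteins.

Molecule for molecule, free mCherry can show up much more weakly on a blot than a fusion containing it. That holds however the pieces were separated, so my band ratio could be severalfold low. I'll probe these lysates with anti-GFP and compare short/(short + long) between antibodies. I'll also measure FRET in cells, scaled between a non-skipping fusion and separately expressed halves, since that avoids transfer. I don't know whether our setup has this bias. Until those checks are in, my number gets labeled as a possible large underestimate.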